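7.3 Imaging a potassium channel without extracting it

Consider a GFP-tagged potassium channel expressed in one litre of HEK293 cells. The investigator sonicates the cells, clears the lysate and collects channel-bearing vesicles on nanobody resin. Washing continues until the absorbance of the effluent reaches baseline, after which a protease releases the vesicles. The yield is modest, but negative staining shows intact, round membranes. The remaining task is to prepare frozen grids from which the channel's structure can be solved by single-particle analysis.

The telling detail is that nothing has separated the vesicles from whatever left the resin with them. A clean final wash says little about that mixture. Protease, residual proteins and small fragments probably contribute background even when none is individually visible, and the images may be too noisy to process. A spin concentrator keeps whichever of them exceed its cutoff.

The remedy is size-exclusion chromatography, which can markedly improve both contrast and distribution. Vesicles are excluded from the beads and emerge first as one unfractionated peak, whereas smaller material is delayed.

Working at 4 °C, concentrate to 0.5 ml, spin for 2 minutes at 10,000g, and inject onto a Superose 6 Increase 10/300 column in elution buffer. Collect the void at about 8.5–9 ml, checking subsequent fractions if the yield disappoints. Reduce it to around 30 µl with a 100 kDa filter and plunge-freeze promptly.

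This practice rests on narrow, qualitative experience. To test it, image column input and output at the same vesicle concentration in comparable ice, and inspect their class averages.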